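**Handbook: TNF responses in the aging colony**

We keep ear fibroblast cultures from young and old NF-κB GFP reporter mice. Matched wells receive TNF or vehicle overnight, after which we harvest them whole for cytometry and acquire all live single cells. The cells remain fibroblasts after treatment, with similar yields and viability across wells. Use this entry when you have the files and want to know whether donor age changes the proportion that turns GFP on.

Use the standard percentage analysis. Our basal measurements in blood stem cells need endogenous readouts, induction controls and fate tests, because faint activity may be missed and activated cells may differentiate out of the gate. These fibroblasts keep their identity under a deliberate stimulus, so responders stay in the count.

1. Remove debris, doublets and dead cells identically in every file, because each can distort fluorescence measurements.
2. Draw the positive gate using nonreporter fibroblasts of matching donor age and passage, since background fluorescence can vary with both.
3. Divide GFP+ events by live single events and multiply by 100. This makes wells with different event totals comparable.
4. Subtract the vehicle value from the TNF value for each culture, so that cells already green are not credited to treatment.
5. Average wells by donor before comparing ages, because animals are the independent units.
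6. Give the age difference and its confidence interval to show both size and uncertainty. Read a lower value as a smaller share of fibroblasts inducing the reporter.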